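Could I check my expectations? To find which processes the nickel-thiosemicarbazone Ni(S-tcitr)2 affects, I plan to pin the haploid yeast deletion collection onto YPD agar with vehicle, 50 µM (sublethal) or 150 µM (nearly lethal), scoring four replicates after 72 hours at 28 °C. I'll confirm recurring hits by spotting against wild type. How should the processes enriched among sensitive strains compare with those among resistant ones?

Let's draw the two selections separately. At 50 µM, we find deletions that remove protection, such as repair, sequestration or a pathway that buffers the damaged process. At 150 µM, we find deletions that remove something toxicity needs, such as uptake or trafficking, or that switch on a defence. Those are different biological jobs.

Could we really be screening free nickel? Sulfur and nitrogen chelation should limit its release, and even complete dissociation gives only 150 µM nickel. Yeast in YPD, which binds metals well, generally needs roughly millimolar nickel for strong inhibition, so release into the medium can't plausibly explain near lethality. Release inside cells could contribute, but that would be part of how the compound acts. Adding nickel chloride and free ligand to our confirmation spots would help place it.

We might also mistake slow growers for sensitive strains, but scoring each against its own vehicle growth should remove most of that effect.

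So we should expect largely different enriched processes, with sensitive strains showing how cells withstand the compound and resistant strains showing what enables its toxicity. A broad category such as transport may appear in both lists, usually through different genes, and neither list alone identifies the direct target.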